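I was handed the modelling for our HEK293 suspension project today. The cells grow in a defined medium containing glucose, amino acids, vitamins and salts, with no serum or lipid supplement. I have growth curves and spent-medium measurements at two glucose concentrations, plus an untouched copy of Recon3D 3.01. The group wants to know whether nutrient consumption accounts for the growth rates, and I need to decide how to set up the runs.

I should connect fatty acid synthesis to the model's generic acyl groups before comparing anything. As shipped, it has no route to Rtotal, Rtotal2 or Rtotal3, so a strict version of our medium would block phospholipids and give zero growth at either glucose level. Leaving the defaults would conceal that by letting a triglyceride sink provide food we never added.

I'll shut sinks and demands, permit uptake only of our ingredients and oxygen, and leave secretion alone. In the cytosol, I'll add a reversible reaction turning one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Two more will interconvert Rtotal-CoA with Rtotal2-CoA and with Rtotal3-CoA, one for one. Without a fatty acid profile, I must record those equal proportions as assumed.

Can every donor be made? Temporary demands will tell me, and I mustn't pick linoleate as the diene, since our cells can't make it. Next I'll check that phospholipids and biomass form, and that no ATP or carbon appears with uptake shut. Only then will I apply our measured rates and compare growth.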